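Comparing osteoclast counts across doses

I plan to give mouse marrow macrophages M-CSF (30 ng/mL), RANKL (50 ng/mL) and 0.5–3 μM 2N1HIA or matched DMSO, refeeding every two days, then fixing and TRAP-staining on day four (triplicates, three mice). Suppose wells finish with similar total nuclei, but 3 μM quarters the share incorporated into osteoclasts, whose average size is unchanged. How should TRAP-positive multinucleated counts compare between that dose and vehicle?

The number of osteoclasts in a well equals the total nuclei, multiplied by the fraction incorporated into osteoclasts, divided by the average nuclei per osteoclast.

Counts can mislead when a treatment changes how far fusion proceeds, because the same nuclei can form a few giant cells or many small ones. Here, however, average size is unchanged, which I take to mean similar nuclei per osteoclast. Total nuclei are also similar, so a shortage of cells does not contribute. Only the incorporated fraction changes, and the count follows it directly.

As an illustration, a vehicle well with 10,000 nuclei, 20% of them in osteoclasts averaging ten nuclei each, contains 200 osteoclasts. Reducing that share to 5% leaves 50. Absolute yields will vary between marrow preparations, so average the triplicates and compare each mouse with its own DMSO control, giving three biological replicates.

At 3 μM, you should count about one quarter as many TRAP-positive multinucleated cells as with vehicle, a reduction of roughly 75%.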